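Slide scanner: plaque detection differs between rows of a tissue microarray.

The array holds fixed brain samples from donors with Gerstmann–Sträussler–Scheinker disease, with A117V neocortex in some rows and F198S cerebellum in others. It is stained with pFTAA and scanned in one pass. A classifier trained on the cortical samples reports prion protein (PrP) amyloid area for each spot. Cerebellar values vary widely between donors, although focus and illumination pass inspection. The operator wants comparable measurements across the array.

The likely cause is that the dye marks different structures in the two tissues. Both pFTAA and HS-84 label A117V cortical plaques, but they can give no signal from thioflavin S-positive cores in F198S cerebellum. Fluorescence there may come from a peripheral zone, probably amyloid-β (Aβ), even without tau or separate Aβ plaques. Raising the gain or retraining on the same channel will not make it a core stain. Filling holes is also unsafe, because a core is only about 30 µm wide and the whole plaque is several times wider.

To resolve the problem, work through these steps.

1. Cut four serial array sections for pFTAA, thioflavin S, a mid-region PrP antibody and an Aβ antibody. Antibodies against the ends of PrP miss the cores. Reserve formic acid retrieval for the antibody slides.
2. Include known pFTAA-positive tissue to rule out a failed run. Bright cortical spots do not validate the cerebellar rows.
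3. Align the scans and hide the pFTAA layer. Annotate cores using thioflavin S and PrP.
4. Restore the layer and grade each core and its periphery separately. Examine Aβ for every donor, looking around the core as well as inside it.
5. Retain pFTAA only for tissue in which it reproduces the annotated cores. Default to thioflavin S for F198S, and use it across the array if the rows must be compared directly.
6. Edit the thioflavin masks against both immunostains, since this dye can merge an Aβ rim with its core.
7. Export 100 × confirmed core area / sampled tissue area for each spot. Export total PrP-positive area separately, as it includes diffuse material.

This behaviour is documented only qualitatively, in very few individuals, and some plaques may have no rim. Check peripheral fluorescence by Aβ double labelling before assigning it an identity.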